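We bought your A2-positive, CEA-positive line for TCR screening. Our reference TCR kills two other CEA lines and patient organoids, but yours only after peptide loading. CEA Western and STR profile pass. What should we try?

The likeliest explanation is that our line presents too little of the CEA epitope. Peptide rescue shows that it has surface A2 and can be killed, but neither the Western nor STR tests antigen processing.

Start with IFN-γ at 100 to 500 U/mL for 48 hours, wash, and repeat the killing assay. Include untreated and peptide-loaded cells, one of your positive lines and irrelevant-TCR T cells. Restored killing points to low processing capacity or limiting A2. IFN-γ also induces immunoproteasomes, which destroy some epitopes, so a negative result doesn't exclude processing.

In parallel, compare A2 and CEA by flow across all three lines, using a CEACAM5-specific antibody. Peptide loading can mask low A2, and a Western can hide patchy expression or detect related CEACAMs. If either is low, try an early vial, sort high expressers or transduce the limiting gene.

If both look comparable, express the minimal epitope as cytosolic and ER-targeted minigenes. Rescue by only the ER version implicates TAP transport, while rescue by both suggests poor epitope generation from CEA.

Meanwhile, screen on your two working lines, since ours could make you discard good receptors. Please send us the lot number, passage and results so we can look into it and discuss an alternative.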